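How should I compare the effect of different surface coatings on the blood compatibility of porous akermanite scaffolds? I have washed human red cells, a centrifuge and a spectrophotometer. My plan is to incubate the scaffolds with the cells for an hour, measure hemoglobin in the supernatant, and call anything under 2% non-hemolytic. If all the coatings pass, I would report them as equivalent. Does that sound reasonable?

Add a 24-hour measurement before making either claim. With this ceramic, everything can pass at one hour even though, a day later, one scaffold has lysed hardly any cells and another about a third. The coating makes much of its difference after your planned endpoint.

Set up independent triplicate tubes for each time at 37 °C. About 90 mg of scaffold per tube works, provided mass, sterile isotonic buffer volume and cell concentration stay constant. Both sets need their own untreated negative, water-lysed positive and scaffold-only blanks. Use fresher cells if the negative shows appreciable lysis.

Spin out the cells, respin the liquid, and measure 541 nm minus 700 nm, subtracting the relevant blank. Then calculate 100 × (sample − negative)/(positive − negative), never mixing controls between times.

To make sure a pale supernatant isn't due to adsorption, leave dilute lysate with and without each scaffold for 24 hours. If the scaffold reduces the signal, count intact cells. If you can't run that check, describe low values as "little free hemoglobin detected".

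Publish both times, and judge whether the coatings differ from the 24-hour data.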